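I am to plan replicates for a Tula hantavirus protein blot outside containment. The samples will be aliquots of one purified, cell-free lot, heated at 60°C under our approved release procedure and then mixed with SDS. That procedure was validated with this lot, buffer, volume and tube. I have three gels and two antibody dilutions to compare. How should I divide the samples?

I'm relying on a kill measured in a cleaned preparation, and those can exaggerate fragility by omitting something protective. Oxygen-starved gut cultures, similarly, can die in bile that they withstand with their bacteria present. For hantavirus, free particles give false confidence in unheated 1% SDS, which leaves infected cells infectious after 30 minutes when gentler 0.5% NP-40 leaves nothing detectable.

But my samples would have to contain something that the validation lacked. They contain no cells, and are the very material that was tested.

I'll use the release procedure unchanged, load duplicate lanes on both halves of each gel, and give each half-membrane one antibody dilution. That makes three paired technical replicates.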